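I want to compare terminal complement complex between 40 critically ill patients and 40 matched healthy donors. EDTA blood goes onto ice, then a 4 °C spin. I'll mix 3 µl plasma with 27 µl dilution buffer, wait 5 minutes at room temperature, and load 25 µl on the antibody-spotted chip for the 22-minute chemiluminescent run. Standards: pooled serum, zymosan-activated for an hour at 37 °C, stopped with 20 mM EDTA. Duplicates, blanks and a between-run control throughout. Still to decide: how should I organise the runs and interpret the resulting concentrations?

Let's start with what we are comparing: the samples are EDTA plasma, while the calibrator is activated serum. Could that difference bias the signal? It could, but tenfold dilution weakens matrix effects, the standard also contains EDTA, and any shared proportional bias cancels in the ratio between groups. To mislead us, interference would have to differ between patients and donors by about as much as the biological difference. That is unlikely across forty patients, though we should flag grossly haemolysed or lipaemic samples.

Could we make new complex during the room-temperature steps? After dilution we still have roughly 0.5 mM EDTA, and the plasma's calcium and magnesium have been diluted equally. Unless the buffer supplies those ions, the convertases remain blocked, and the dilution and short wait further limit activation.

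So we can proceed as planned. We keep each matched pair in the same or adjacent runs, randomise their order, and balance groups across days and chip lots. We use one calibrator batch, give both groups the same storage history, and stagger dilutions so that each waits five minutes. The between-run control tracks drift, and anything above the curve gets diluted further and repeated.

We report dilution-corrected concentrations in arbitrary units relative to the activated pool, unless it has an assigned mass value. A paired analysis of log concentrations gives the patient-to-donor ratio and its confidence interval. Higher patient values, the likely result, indicate greater terminal pathway activation in vivo, but cut-offs from other assays will not transfer directly.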